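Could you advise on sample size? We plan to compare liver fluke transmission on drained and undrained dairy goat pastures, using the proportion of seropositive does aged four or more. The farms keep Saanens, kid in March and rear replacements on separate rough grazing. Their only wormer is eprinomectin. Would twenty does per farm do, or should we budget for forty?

Before choosing a number, consider that your outcome may accumulate over a lifetime, while your comparison concerns one stage of it. Whatever carries over from an earlier stage is counted too, and a larger sample only estimates that mixture more precisely.

Eprinomectin doesn't kill flukes, so does infected on the rough grazing may test positive on either kind of pasture. You would overestimate adult transmission and could conclude that drainage achieves nothing.

Among untreated cattle, infection in youth can apparently keep many adults seropositive for years, probably through a few long-lived flukes. I suspect it in goats too, though I can't tell you how many would be affected.

Spend the first part of your budget checking. Before turnout, get numerical antibody levels and faecal tests from yearlings, first-lactation does and old does. Levels that fall with age, with few eggs, would suggest carryover, although high levels wouldn't exclude it in goats. Then enrol does negative on both tests, keep them to the study pastures, and repeat serology about a month after housing. Make seroconversion your outcome, and calculate sample size from the negative does available, with the farm as the replicate.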